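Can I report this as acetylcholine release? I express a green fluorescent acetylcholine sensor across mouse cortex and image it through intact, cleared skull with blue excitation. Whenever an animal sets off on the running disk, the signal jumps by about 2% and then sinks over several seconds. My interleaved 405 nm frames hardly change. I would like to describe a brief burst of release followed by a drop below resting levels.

You need a control first, because blood absorbs the light going to and from any green sensor. Through cleared skull, GFP alone can give your jump and slow fall when running begins, at a potentially similar size. Quiet 405 nm frames do not exclude this, since violet and blue light differ in absorption and penetration.

Image mice expressing GFP in the same cells, ideally membrane-targeted like your sensor, with the same surgery, optics, and disk. Apply identical corrections, calculate ΔF/F = (F − F0)/F0 from the pre-run baseline, and compare regions at similar speeds. Whatever remains in the GFP traces, early or late, estimates your artifact. Calculate sensor minus GFP, bootstrapping mice and then onsets. The difference is approximate, so claim release only where it is clear.

Switching to glass should remove most of the fast artifact, but the slow decline would remain and could still mimic your drop. This advice comes from one laboratory's controls for calcium imaging, so let your own GFP animals decide whether your correction is adequate.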